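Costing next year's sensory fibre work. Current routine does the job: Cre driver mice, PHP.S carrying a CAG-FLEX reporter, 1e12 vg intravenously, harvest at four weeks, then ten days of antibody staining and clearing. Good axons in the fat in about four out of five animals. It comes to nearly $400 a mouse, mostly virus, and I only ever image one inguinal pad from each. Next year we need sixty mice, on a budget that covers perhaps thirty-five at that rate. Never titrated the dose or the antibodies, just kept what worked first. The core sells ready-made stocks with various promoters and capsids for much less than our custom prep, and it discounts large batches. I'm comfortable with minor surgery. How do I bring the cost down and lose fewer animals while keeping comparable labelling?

I'd pilot injecting the one pad you image, using stock virus, since you're paying to label the whole mouse. You need to reach about $230 per animal, and local delivery could cut virus use around threefold. Keep CAG-FLEX and a bright reporter, or try EF1α if that's what the core stocks. Be wary of hSyn, which can miss most sensory axons in this depot when given systemically in AAV9, even with antibody amplification. That varies between labs, so check any substitute against CGRP staining before buying a batch.

Expose the pad through a small skin incision and give about 3e11 vg of PHP.S or AAV9 in 4 to 8 µl if titre allows, spread over six to eight sites. Inject slowly, pause before withdrawing, and add a little Fast Green to reveal leaks. Keep the four-week harvest. Uptake from terminals may label only about a third of the targeted axonal area, so compare coverage before committing, and check for labelled non-neuronal cells if your driver is expressed in fat.

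Alongside that, test stock PHP.S-CAG-FLEX intravenously at 1e12 and 3e11 vg, with three mice in each of the three groups and your existing images as the benchmark. Compare axon density and continuity at matched settings. If you need even, whole-depot coverage, stock virus at the lowest adequate intravenous dose is the safer choice, and may meet the budget by itself. Direct T13 and L1 DRG injection uses very little virus, but needs proper training. An Ai14 cross avoids virus altogether if developmental labelling is acceptable.

Your one-in-five failures are most likely missed injections, particularly if you use the tail vein, and retro-orbital dosing is usually more consistent. Check a few DRGs for native fluorescence at harvest, before spending ten days on staining. Dark ganglia point to delivery or genotype, while bright ones with a blank pad point to processing. Bank the other pad from intravenous animals so a failed stain doesn't cost a mouse.

Use spare pads to try the antibodies at two- and fourfold greater dilution, though the saving will be smaller. Then order one discounted lot with about 15% extra, freeze single-use aliquots at −80°C, and put any new route on your animal protocol.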